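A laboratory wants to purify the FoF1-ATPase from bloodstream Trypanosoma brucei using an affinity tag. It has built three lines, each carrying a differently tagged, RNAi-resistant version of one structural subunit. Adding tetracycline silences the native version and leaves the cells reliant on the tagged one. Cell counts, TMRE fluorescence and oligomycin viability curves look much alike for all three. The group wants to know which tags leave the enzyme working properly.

A quick reading would approve all three tags, including any that destabilizes most of the enzyme. The reason follows from how the signal arises.

Viability depends on adequate membrane potential, which the ATPase maintains by hydrolyzing ATP imported through the ADP/ATP carrier. Because enzyme capacity far exceeds need, potential and growth stay flat over a wide range of complex abundance. A drug must expose the lost reserve.

On a logarithmic dose axis, the distance between two viability curves is

D = log10[EC50(uninduced)/EC50(induced)].

A defect is detectable only when D exceeds its replicate scatter. Absolute potency cancels out of the ratio. For strong depletion, oligomycin gives D of roughly 0.3, leaving little room for milder defects. Carboxyatractyloside, which inhibits the carrier, can give D between 1 and 2. Restricted supply plausibly hurts more when complexes are scarce, and reduced carrier abundance may contribute. Neither explanation is proven, and the approach is unvalidated for tags.

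The procedure follows from this.

1. Compare both inhibitors on a viable, unrescued subunit knockdown and parental cells, with and without tetracycline. Proceed with carboxyatractyloside if it gives the better ratio of D to scatter.
2. Check its cost and solubility, because intact cells may need millimolar amounts.
3. Induce the tagged lines for about four days, confirming native protein depletion and continued growth.
4. Since D may approach 2, span about four orders of magnitude with ten threefold-spaced doses. Put each induced and uninduced pair on one plate, with separate drug-free controls.
5. Fit the resazurin curves and calculate D, reporting a lower bound if uninduced cells never reach half inhibition.
6. Flag tags whose D exceeds parental variation, without converting D into complex loss.
7. Check flagged lines and the preferred line by blue native immunoblot, carrier immunoblot, and safranin O assay of ATP-driven polarization after permeabilization.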